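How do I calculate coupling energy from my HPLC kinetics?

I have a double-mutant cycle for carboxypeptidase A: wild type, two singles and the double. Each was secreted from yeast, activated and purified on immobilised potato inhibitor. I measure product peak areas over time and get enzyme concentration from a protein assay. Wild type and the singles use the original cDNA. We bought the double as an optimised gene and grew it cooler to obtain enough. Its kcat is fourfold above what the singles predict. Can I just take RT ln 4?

Best answer: That gives the magnitude, about 3.4 kJ/mol at 25 °C, but only if all four corners are comparable. Your double also differs in codon usage and growth temperature, which can alter the apparent turnover of a hard-to-fold enzyme severalfold. Sticking to potato inhibitor is no proof of full activity, and a protein assay counts good and defective molecules alike. However accurate the HPLC is, a bias at one corner passes straight into the coupling energy.

The main job is to put the whole cycle on one footing. Build the double by editing the two codons in the original cDNA. Purify wild type grown at each of your temperatures and settle on the one with greater specific activity, even if it yields less. Then remake all four there, sharing host, induction and workup. The double may simply need more litres.

With that done, firm up the numbers:

- Produce the complete set independently several times. Calculate coupling for each set and use that spread as your uncertainty, since regression errors miss preparation quality.
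- Titrate sites if you can, take kcat as Vmax over site concentration, and quote sites over total enzyme. Bear in mind that a binding titration may also count partly impaired molecules.
- Watch for falling rates at high substrate, and fit v = Vmax/(1 + Km/[S] + [S]/Ki) if you see them. When Km is comparable to Ki or your highest concentration, build the cycle on kcat/Km, which is better determined.
- Repeat all four corners at the alternative growth temperature to check that the ratios survive.

Meanwhile, your constants are only apparent, and the supposed interaction is confounded with expression conditions. No standard factor can repair that. I am extrapolating from scant evidence on a different protease, so compare your old and rebuilt double directly. I would worry less about an enzyme that folded easily and titrated as fully active.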